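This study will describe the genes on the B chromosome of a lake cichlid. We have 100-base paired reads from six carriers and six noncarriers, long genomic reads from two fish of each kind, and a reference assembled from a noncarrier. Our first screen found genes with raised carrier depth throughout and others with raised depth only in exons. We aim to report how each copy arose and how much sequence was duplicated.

The exon-only class was defined with 100-base reads, which fail to align to strongly diverged introns. It may therefore contain both complete duplicates and retrocopies, and we will assign origin and length from read structure.

1. We will divide depth by each fish's genome-wide mean and calculate the carrier-to-noncarrier ratio R separately for exons and introns. For single-copy diploid loci with adequate noncarrier depth, exonic R gives about 2R − 2 extra copies.

2. We will map long reads with NGM-LR. Carrier excess across the whole gene, with many more variants in introns than exons, will indicate a complete duplicate. Its introns will count toward duplicated length.

3. We will separately pass candidate long reads, including clipped and unmapped ones, through the splice-aware aligner GMAP. Standard genomic settings can overlook retrocopies, so flat long-read coverage will not exclude one. Reads joining exons directly will support that call.

4. We will require each structure to explain all alignments and recur in the second carrier. Otherwise, we will report amplified exons compatible with either origin.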